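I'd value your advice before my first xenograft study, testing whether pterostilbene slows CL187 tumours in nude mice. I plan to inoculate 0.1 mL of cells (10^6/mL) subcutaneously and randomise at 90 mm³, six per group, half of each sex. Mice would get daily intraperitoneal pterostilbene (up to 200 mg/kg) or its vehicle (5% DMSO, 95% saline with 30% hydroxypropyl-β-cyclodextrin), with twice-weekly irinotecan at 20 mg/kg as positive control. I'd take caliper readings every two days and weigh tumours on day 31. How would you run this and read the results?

I'd keep that design, and conclude that pterostilbene slows growth if its tumours grow more slowly and finish lighter than the vehicle group's.

The inoculum makes me pause, since 0.1 mL gives only 10^5 cells and a few million is more usual, so check that's what you intended. Still, slow or failed takes happen before randomisation at 90 mm³, so they cost time and mice without favouring any group. I'd inoculate spares and count the 31 days from first dosing.

Then I'd randomise within sex, balance starting volumes and have someone blinded measure, using length × width²/2. Weigh the mice at each reading, and agree humane limits for tumour size, ulceration and weight loss beforehand.

Make final tumour weight the primary outcome, compare each dose with vehicle using Dunnett's test, and report percentage inhibition with confidence intervals. Irinotecan should show that the model responds. Smaller tumours with steady body weight would be convincing, while a null result with six mice would only argue against a large effect.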